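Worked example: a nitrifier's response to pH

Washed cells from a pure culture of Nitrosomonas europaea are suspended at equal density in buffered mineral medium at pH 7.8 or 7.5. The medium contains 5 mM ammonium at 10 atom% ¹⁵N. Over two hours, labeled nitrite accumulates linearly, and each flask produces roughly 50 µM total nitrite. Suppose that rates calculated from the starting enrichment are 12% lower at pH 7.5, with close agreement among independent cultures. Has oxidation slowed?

Using starting enrichment is safe when the labeled share of ammonium holds steady. In natural communities it often falls, because organic matter breakdown feeds unlabeled ammonium into a small pool. When this happens faster in one treatment, a false difference of 10–15% can appear despite excellent replication and straight plots. Such samples call for repeated enrichment measurements or a parallel incubation with labeled nitrite.

These flasks, however, contain a washed pure culture in 5 mM ammonium. Even if the cells released an implausible 50 µM of unlabeled ammonium, enrichment would fall by only about 1% of its value, and its time average by half that. Oxidation itself removes both isotopes almost in proportion. Dilution cannot account for the difference, and no additional tracer is needed.

Calculate the rate in the ordinary way:

Ammonia oxidation = slope of [¹⁵NO₂⁻] against time / 0.10.

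Nitrite alone suffices because no nitrite oxidizers are present. Obtain one rate per flask, then estimate the pH effect and its confidence interval across the independent cultures. If the interval excludes zero, report that the lower pH slowed oxidation by about 12% under these conditions.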